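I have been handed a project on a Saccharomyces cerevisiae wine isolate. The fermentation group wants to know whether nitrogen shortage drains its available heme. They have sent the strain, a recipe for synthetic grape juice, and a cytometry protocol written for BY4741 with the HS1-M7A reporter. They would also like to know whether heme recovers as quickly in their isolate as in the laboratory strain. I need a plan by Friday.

First I need the isolate's HAP1 genotype, because it decides which sensor is likely to work. The protocol's expectation of roughly 20-50% M7A occupancy comes from the transposon-damaged allele in S288C derivatives. Functional Hap1 keeps free heme much lower, apparently in large part through cytosolic catalase, which removes heme-mobilizing peroxide. M7A could be empty before nitrogen ever runs short.

If HAP1 is functional, I will plan on HS1 for depletion, since it is about 70% occupied in W303, and reserve M7A for substantial increases. If the gene is defective, HS1 should be saturated, and M7A will suit moderate changes either way.

Next I will calibrate each sensor in each strain. Heme-depleted cells give R_empty, and permeabilized, hemin-saturated cells give R_full. With R as eGFP/mKATE2, occupancy is (R − R_empty)/(R_full − R_empty).

Then I will read both sensors in untreated cells in the juice medium. The W303 figures are thinly supported, the case for HS1 is inferred from baselines, and neither covers fermenting juice. M7A can also reach about 40% despite functional Hap1. I will keep whichever sensor has a downward range most clearly larger than my replicate noise.

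A few percent on M7A will not worry me if Hap1 works and HS1 is well loaded. I will assay total heme separately, since the pools can move oppositely: defective Hap1 means more free heme but about a quarter less in total.

If occupancy looks oddly high, I will suspect peroxide and check catalase activity. Either peroxide exposure or loss of cytosolic catalase can add tens of percentage points to M7A.

For the recovery comparison I need matching HAP1 genotypes, perhaps using a repaired BY4741, because losing Hap1 itself slows delivery of new heme to the cytosol and nucleus.

Finally, I will report occupancy, since concentrations would require assumptions about sensor affinity and heme oxidation state.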